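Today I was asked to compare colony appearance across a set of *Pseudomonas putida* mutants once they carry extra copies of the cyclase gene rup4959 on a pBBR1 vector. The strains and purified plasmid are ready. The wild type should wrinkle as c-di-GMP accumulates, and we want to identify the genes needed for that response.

Although the DNA is ready to electroporate, I will use triparental mating. Electroporation reportedly rearranged these plasmids where conjugation did not, and a dead cyclase would mimic an interesting mutant. The evidence is thin, but mating costs little. I will incubate recipient, *E. coli* donor and pRK600 helper together on a filter overnight at 30°C, select with nitrofurantoin plus the plasmid's antibiotic, and score at least 50 streaked exconjugants after 48 hours. Before believing any smooth strain, I will check its plasmid by digestion, cure it, remate and score another 50.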